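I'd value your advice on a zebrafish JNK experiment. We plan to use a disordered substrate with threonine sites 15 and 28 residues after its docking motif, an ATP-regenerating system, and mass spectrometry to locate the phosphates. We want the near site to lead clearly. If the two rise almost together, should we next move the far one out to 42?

Most people would worry about ATP running down, but your regenerating system covers that.

I am more concerned that you are relying on tether length to separate chemically similar targets. A flexible chain can deliver well-spaced points to a bound enzyme at similar rates. Your two threonines could therefore stay nearly tied after the move, costing you a construct.

For mammalian JNK1, spacing between roughly 13 and 43 residues downstream can count for little. Serine outpaces threonine, flanks can override that preference, and the large positional penalty is for lying upstream. Reports from other labs vary, so this is only a lead for the fish enzyme.

I would change the near site to serine, keep the far threonine, follow each with proline and match their flanks. Measure both rate constants. Then, in separate constructs, exchange the acceptors, swap the segments and shift the motif. If sequence governs your enzyme, the faster rate should travel with the serine and barely respond to the shift.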